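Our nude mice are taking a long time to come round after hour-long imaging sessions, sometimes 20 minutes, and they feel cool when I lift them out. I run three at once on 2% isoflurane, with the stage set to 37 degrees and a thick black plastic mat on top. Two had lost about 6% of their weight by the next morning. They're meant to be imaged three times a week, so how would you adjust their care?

They're most likely hypothermic. The thick mat insulates them from the stage, nude mice lose heat quickly, and 2% is usually more than imaging requires. Dehydration and eating less afterward probably explain the weight loss. I'd pause sessions, have your vet look at those two today, and agree on these changes.

1. Replace the mat with thin black paper and prewarm the stage. Measure the surface at all three positions, aiming for about 37 degrees. Readings with and without the mat will quickly show how much heat it blocks.

2. Monitor rectal temperature, aiming for 36 to 37.5 degrees. If it falls, add a feedback-controlled pad, and end the session if you can't keep it above 35. Warm the induction box too.

3. Maintain on about 1.25 to 1.5% isoflurane, adjusted to keep them still and breathing regularly. Slow or gasping breaths mean they're too deep. Check that all three nose cones get even flow.

4. Give warmed saline subcutaneously at induction, about 0.25 to 0.5 mL for a 25 g mouse, and apply eye lubricant.

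5. Recover them in a cage half on a heating pad, watching until they walk normally, usually within 5 to 10 minutes. Put moist chow or diet gel on the floor.

6. Weigh daily and resume only once they're back near baseline. Continued loss, hunching or lethargy needs the vet the same day, as does 10% loss or your protocol's limit if lower.

If they're warm but still slow to wake, have the vaporizer checked and ask whether the disease model or treatment is contributing. If weight keeps dipping, drop to twice weekly or shorten sessions to 20 to 30 minutes around your key time point.

Record when you make the change, because temperature affects perfusion and probe kinetics, so earlier images may not be directly comparable.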